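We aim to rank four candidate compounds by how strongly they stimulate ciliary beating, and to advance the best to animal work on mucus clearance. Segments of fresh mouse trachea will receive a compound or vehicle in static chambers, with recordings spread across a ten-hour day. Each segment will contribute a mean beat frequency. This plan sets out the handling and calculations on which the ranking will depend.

Segments will be dissected and held in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, at 37.5 °C, and imaged in about 100 µL. Saline alone would abolish beating within six hours and penalize compounds tested late. Serum would introduce expense and undefined components. Each response will be the ratio of treated to vehicle frequency for the same animal and time, because a spontaneous rise of about a third could otherwise pass for stimulation.

Is this bath certain to work? No. It sustains twelve-hour frequency comparably to complete medium, but that evidence is preliminary and does not include drug responses or flow. We will first split several tracheas between it and L-15 with 10% fetal bovine serum, measuring frequency, beating cells, bead transport and compound response at both ends of a full day. That can expose a major shortfall, but cannot show its cause.

If the simple bath is consistently worse, the screen will run in complete medium. If both halves remain healthy and match, we will use the simple bath and advance the compound with the highest mean ratio.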